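Can a background be trusted to stay put? Materials chemists follow crosslinking in gels of silk and tissue matrix by rising fluorescence. Adding peroxidase and peroxide makes the matrix's own glow fall, possibly through oxidation, so crosslinking reads too low. In general, a treatment can alter a specimen's own light, making the starting baseline obsolete.

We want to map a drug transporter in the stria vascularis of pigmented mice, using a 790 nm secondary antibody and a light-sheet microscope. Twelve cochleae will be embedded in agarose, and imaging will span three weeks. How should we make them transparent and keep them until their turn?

These specimens also face prolonged chemical exposure before their light is measured.

| Role | Gel | Cochlea |
|---|---|---|
| Wanted signal | Crosslinks | Antibody |
| Other emitter | Matrix | Stria |
| Treatment | Enzyme and peroxide | Clearing solvent |

The analogy cannot give the direction. In cochleae, background rises, so the transporter could appear where there is none.

Specifically, one to two weeks in dibenzyl ether produces nonspecific strial fluorescence at 647 and especially 790 nm. Its mechanism is unknown, and it can overwhelm labelling however durable the dye.

For this schedule, choose ethyl cinnamate, which keeps signal and background steady for several weeks. Dehydrate through graded ethanol without rocking, clear at least overnight, and store dark at room temperature. More pigment remains, so first confirm that the transporter is detectable. Otherwise, clear small batches in dibenzyl ether and image each within a week.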